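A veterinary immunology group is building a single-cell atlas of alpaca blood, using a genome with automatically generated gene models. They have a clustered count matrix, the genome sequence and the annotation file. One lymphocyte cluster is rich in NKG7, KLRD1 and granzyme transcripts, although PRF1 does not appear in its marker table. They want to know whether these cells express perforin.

Each matrix row results from two separate operations. Alignment assigns molecules to a locus, and annotation gives the locus a name. An error in naming changes neither the cells in which the molecules occur nor the protein they encode. Those two properties can therefore identify a gene when its symbol cannot.

Searching for PRF1 and then among unnamed loci assumes that the name is either right or blank. It misses a locus carrying an unrelated gene's valid symbol, as appears to have happened to horse tryptase, labelled RET in one annotation. Product descriptions may repeat the mistake. Whether anything similar affects this alpaca reference has to be tested.

1. Establish the cell type without perforin. Confirm that NKG7, KLRD1 and the granzymes occur together in good-quality cells.
2. Rank the cluster's genes by fold change against the other cells. A strong marker keeps its rank whatever it is called, so list the leading names that make little sense in cytotoxic lymphocytes.
3. Extract and translate each candidate's coding sequence from the exact reference used for counting. Align the protein with human perforin and with the protein its symbol claims. Perforin has about 555 residues, with a MACPF domain and a C2 domain, and the match should cover most of its length. This is the decisive step, because a surprising gene may also be correctly named and truly expressed.
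4. Plot any matching candidate under its existing symbol with `FeaturePlot` and `VlnPlot`. Its expression should coincide with the independent markers.
5. If both tests agree, label it as perforin with the annotated symbol in parentheses. Correct the mapping before orthologue conversion or pathway analysis, which would otherwise inherit the wrong function.

Such an assignment is strong but indirect, and applies only to the release examined. If no candidate matches, rename nothing, and go on to consider a missing gene model, filtering or low detection.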